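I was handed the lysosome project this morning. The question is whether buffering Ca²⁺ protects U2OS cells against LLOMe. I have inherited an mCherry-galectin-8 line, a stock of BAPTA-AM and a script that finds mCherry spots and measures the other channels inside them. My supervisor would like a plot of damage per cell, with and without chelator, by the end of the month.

I should stain this line for endogenous galectin-3 and base the plot on that. Galectin-8 can need Ca²⁺ leaking from the injured compartment in order to gather there. If BAPTA-AM blocks that, I would see spotless cells and call them protected, however torn their lysosomes were. Galectin-3 still arrives under chelation.

That means the script has to change too. Looking only inside mCherry spots would carry the bias over, so I will segment both galectins and LAMP1 independently.

I need vehicle, BAPTA-AM and equimolar EGTA-AM, the slower chelator, each with and without LLOMe at a dose giving clear, unsaturated galectin-3 labelling. Within each repeat, I will take mean galectin-3-positive lysosomes per cell, subtract the matching uninjured mean, and compare arms. The share that also carries mCherry gets its own panel.

The dependence is not established for LLOMe or overexpressed reporters, so I will watch for mCherry dropping while galectin-3 stays. I will also order dextran for a release assay, both to confirm any protection and because galectin-3 can miss small holes.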